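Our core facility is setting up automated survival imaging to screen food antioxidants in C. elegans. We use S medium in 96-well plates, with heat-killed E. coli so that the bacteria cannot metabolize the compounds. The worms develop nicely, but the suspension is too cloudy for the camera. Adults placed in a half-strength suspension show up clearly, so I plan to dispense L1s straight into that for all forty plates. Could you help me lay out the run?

Rear the larvae in bulk on your existing ration, and move them into the clearer suspension only as young adults. Heat-killed food can leave almost no reserve for growth, probably because heat destroys nutrients that larvae need. You might get away with diluting live bacteria some thirtyfold, but merely halving this food could fill forty plates with dauers.

1. Standardize the heating temperature, heating time, storage and worm density, because each could move the minimum ration.
2. Grow the L1s at full strength, wash them at young adulthood, and dispense them with the compounds. Give vehicle controls the same diluted food, since dilution may itself alter lifespan. Should you ever rear on live bacteria, check for live carryover.
3. If you must image from L1, first run one plate with the actual batch at 200, 100, 75, 50 and 25 percent of your ration. Add matching live-food wells to isolate the effect of heating.
4. Count the proportion of adults in that plate every day for about a week. Watch for thin, dark larvae that do not pump, and expose a sample to 1 percent SDS, which dauers survive.
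5. Reserve the imager only after finding a level at which nearly everyone matures. Tracking the occasional escaper would bias the screen. If no level is both clear and adequate, load adults.
6. Verify adulthood in every treatment before survival scoring begins, and recheck each new food batch.

Be wary of rescuing growth with peptone, which can itself shorten life by about a fifth at 1.25 g/L. Switching to live food would bring back compound metabolism and could mask part of a benefit.

The twofold figure rests on little evidence, and a rich starting ration may have more room. The pilot plate will tell you whether yours does.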